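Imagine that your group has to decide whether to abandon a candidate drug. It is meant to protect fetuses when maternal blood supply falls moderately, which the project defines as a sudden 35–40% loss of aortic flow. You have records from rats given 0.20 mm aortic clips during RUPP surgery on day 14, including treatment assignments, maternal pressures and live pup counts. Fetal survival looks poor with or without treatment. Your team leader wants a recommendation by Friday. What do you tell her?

Tell her that the drug has yet to be tested under the intended conditions. You will hear that this clip reduces perfusion by 40%, but at the moment it goes on, expect aortic flow to collapse by roughly 85% or more. Failure against near occlusion cannot settle whether a drug helps with moderate restriction.

So what do you propose? Start again with a gap near 0.43 mm. That number comes from old calibrations, so keep 0.38 and 0.48 mm spacers handy and check it yourselves. In pilot dams, put a transit-time probe on the aorta between the clip site and the iliac bifurcation. Keep the anesthetic steady, and record ten minutes unclipped and five minutes clipped. Divide the second flow by the first, subtract from one, and multiply by a hundred. Adjust the gap gently until you get 35–40%.

Then see what happens to fetal survival, hindlimbs and blood pressure, because the milder operation may not produce the same disease. Only then can you design the drug experiment that answers her question.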